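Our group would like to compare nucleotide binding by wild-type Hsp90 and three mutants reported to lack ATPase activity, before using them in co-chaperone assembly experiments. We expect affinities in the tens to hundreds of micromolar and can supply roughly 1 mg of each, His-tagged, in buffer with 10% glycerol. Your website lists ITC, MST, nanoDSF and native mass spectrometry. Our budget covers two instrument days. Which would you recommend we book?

Book MST for both days. It suits your affinity range and uses only micrograms, whereas 1 mg gives about one marginal ITC titration. NanoDSF reports affinity indirectly, and native mass spectrometry suffers from nonspecific adducts at these nucleotide concentrations.

1. Beforehand, check the proteins by gel filtration and prepare neutralised nucleotide stocks with equimolar magnesium. A good starting buffer is 25 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium chloride and 0.05% Tween-20. Keep glycerol identical across capillaries.
2. On the first morning, optimise with wild type and ADP, using 100 nM protein, 25 to 50 nM His-tag dye and 16 twofold dilutions from 5 mM. Competition with 20 µM radicicol will confirm specificity. If labelling is unstable, switch to an amine-reactive dye.
3. Use the remaining time for all four proteins with ADP and ATP in triplicate, adding AMP-PNP if time allows. Hsp90 hydrolyses slowly enough to use ATP if you read promptly.

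If wild type gives no usable signal, move day two to nanoDSF at about 0.2 mg/ml, which will compare folding and nucleotide stabilisation. ITC becomes worthwhile if you can make several milligrams of each.

Expect the mutants to differ. Yeast E33A, for example, binds ATP but barely hydrolyses it, while D79N binds poorly. That distinction matters for your assemblies, since p23 recruitment depends on the ATP-bound closed state.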